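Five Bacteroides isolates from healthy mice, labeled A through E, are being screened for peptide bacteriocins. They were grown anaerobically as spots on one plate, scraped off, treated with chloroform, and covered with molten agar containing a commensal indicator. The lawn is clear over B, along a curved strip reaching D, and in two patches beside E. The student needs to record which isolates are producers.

Clearing marks where an inhibitor ended up. A poorly diffusing peptide can stay on the surface, and surface material can apparently travel with the poured agar. It follows that B alone could have caused the strip and both patches. Their irregularity therefore cannot rule out real activity, and their location cannot establish D or E as producers.

Attribution requires a single possible source. Regrow all five on individual plates, include a producer-free control, and accept recurring inhibition of any shape. Since transport remains an interpretation, reverse the pour on replicates and check whether the strips follow.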